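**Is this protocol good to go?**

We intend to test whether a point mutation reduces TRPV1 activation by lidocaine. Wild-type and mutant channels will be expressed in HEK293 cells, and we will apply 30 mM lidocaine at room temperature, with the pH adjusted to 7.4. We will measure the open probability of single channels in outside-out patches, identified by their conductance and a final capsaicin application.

**Top answer**

People will ask whether acidity from the lidocaine salt opens TRPV1, but you are adjusting the pH.

A mutant tested with a strong stimulus does raise the possibility of a backup hiding the defect. That requires a second process feeding into the same measurement. CGRP release from mouse sciatic nerve has one: although over 90% of it depends on each of TRPA1 and TRPV1 at 10 mM, at 30 mM wild-type release declines and channel-independent release, partly from internal calcium stores, erases the genotype difference.

Your measurement has no such second contributor. You are watching the channel itself open in an excised patch, and secretion by another route cannot supply those openings.

Run it at 30 mM, which patch recordings can require. Record a baseline, apply lidocaine, and compare the change in open probability between constructs, treating each patch as one observation.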